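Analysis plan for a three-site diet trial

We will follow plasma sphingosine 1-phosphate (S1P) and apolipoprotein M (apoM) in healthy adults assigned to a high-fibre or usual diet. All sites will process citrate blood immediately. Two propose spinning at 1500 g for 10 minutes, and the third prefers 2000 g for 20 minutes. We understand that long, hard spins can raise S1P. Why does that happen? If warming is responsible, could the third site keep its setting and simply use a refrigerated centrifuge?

The cause is not known. Warming is one possibility, as are longer contact with cells and release from compressed red cells, but none has been demonstrated. What is observed is that S1P in fresh, healthy citrate plasma is slightly higher after a long, hard spin than after a moderate spin that removes most platelets. We therefore cannot count on refrigeration to remove the difference, and all three sites will use 1500 g for 10 minutes.

Laboratories do not all obtain the same result, and residual platelets can matter much more than this small rise. Before enrolment, each site will therefore divide several volunteers' blood between the trial setting and 2000 g for 20 minutes, then measure platelets and S1P in both portions.

If few platelets remain, the trial setting will stand, whether it reads lower, equal or higher. If many remain at any site, all sites will add a spin of the separated plasma at 15,000 g for 10 minutes before freezing, and will repeat the comparison.

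During the trial, staff will centrifuge each tube immediately, transfer the plasma as soon as the rotor stops and store it at −80 °C. All concentrations will receive the same correction for the 10% citrate dilution.

We will report the baseline correlation between S1P and apoM at each site, expecting about 0.6. A much weaker value will prompt a review of platelet counts. Hard spins barely alter this correlation, so adherence to the spin setting will be verified from centrifuge logs.

Any reference mean obtained at 2000 g for 20 minutes will be matched for dilution correction and multiplied by exp(mean(ln(trial/reference))), calculated from our split samples. The trial's own values will need no conversion. We will estimate the diet effect directly from them, adjusting for baseline concentration and site.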